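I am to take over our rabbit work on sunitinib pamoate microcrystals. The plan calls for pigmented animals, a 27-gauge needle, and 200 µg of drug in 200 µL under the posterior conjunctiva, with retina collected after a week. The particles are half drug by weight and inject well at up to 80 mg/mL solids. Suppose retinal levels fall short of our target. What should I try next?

My instinct is a bigger bleb, to cover more sclera. But that means spreading a slow source between two surfaces, only one of which leads where I want. Whatever enlarges the contact with one enlarges it with the other, and material that takes days to dissolve has days in which to be carried off.

Beneath my bleb is sclera, and above it are conjunctival blood vessels and lymphatics. Extra saline probably favours those vessels, and might also leak back through the puncture. Neither explanation is established, but I could lower retinal levels further and then blame the crystals.

What is known for this formulation, on limited evidence, is that the same dose in a small, concentrated injection can leave several times more drug in the retina at a week. So I should go down in volume. My 200 µg is 400 µg of solids, which fits in 5 µL at 80 mg/mL. I'll assay what leaves the needle, note any reflux, and compare 5 with 200 µL at the same posterior site, changing only the saline.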